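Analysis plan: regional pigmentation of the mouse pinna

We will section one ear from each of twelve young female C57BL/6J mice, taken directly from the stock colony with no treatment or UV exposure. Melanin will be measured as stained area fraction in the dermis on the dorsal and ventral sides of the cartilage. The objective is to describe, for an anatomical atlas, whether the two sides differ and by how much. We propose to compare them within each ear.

The paired comparison is appropriate. A within-ear reference becomes misleading when it is used to measure the effect of repeated dorsal UVB in this strain, because shaded dermal melanin falls below its unirradiated level and inflates the apparent increase. Our mice receive no treatment, so nothing has shifted either face, and the difference between faces is itself the quantity of interest. No additional control group is needed. We will subtract ventral from dorsal dermal area fraction for each mouse and report the mean difference with its confidence interval, alongside the mean for each face.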